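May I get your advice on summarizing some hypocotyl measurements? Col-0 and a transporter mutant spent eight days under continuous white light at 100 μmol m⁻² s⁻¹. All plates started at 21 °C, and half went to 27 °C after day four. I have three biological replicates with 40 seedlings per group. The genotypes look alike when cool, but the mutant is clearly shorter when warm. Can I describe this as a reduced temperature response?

Yes, provided your replicates agree. Light this bright hides the wild-type response when warming begins at germination and there are no long nights. Your seedlings had four cool days first, a schedule that supports strong elongation at 100, so the standard comparison applies.

Within each replicate, use mean lengths to compute 100 × (L27 − L21)/L21 for both genotypes, then divide the mutant's value by Col-0's. A ratio consistently below one supports your description. Show the absolute lengths and state the intensity, schedule and photoperiod with your conclusion.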